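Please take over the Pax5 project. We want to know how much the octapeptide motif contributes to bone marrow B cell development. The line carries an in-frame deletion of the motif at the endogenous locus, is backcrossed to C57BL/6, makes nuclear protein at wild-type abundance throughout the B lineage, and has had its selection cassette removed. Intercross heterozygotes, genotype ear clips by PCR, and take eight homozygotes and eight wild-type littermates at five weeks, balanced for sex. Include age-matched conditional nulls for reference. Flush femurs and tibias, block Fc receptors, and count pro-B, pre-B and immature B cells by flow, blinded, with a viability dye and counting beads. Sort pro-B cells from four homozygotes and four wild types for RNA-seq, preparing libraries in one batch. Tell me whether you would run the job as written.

The point I would examine first is how the cells are recognized. Conventional B cell gates were defined in mice with normal Pax5, and CD19 is itself a Pax5 target. In a null, progenitors can therefore disappear from a CD19 gate while remaining in the marrow. Does that carry over to this deletion? The paired DNA-binding domain and C-terminal activation region remain intact, and the octapeptide is chiefly associated with Groucho corepressor recruitment. I have little reason to expect CD19 loss. An ordinary panel containing B220 would expose it anyway, and the nulls show what that failure looks like.

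Next I wonder whether the allele could disturb something besides the motif. An unstable protein, failed nuclear import or a retained cassette could each mimic a specific functional defect. Normal nuclear abundance throughout the lineage and cassette removal address those possibilities, while backcrossing and littermate controls limit background effects.

Age and survival also deserve thought, since germline Pax5 nulls are runted and usually die around weaning. A small deletion retaining the main functional domains is much less likely to do that, and genotyping the intercross would reveal missing homozygotes. The conditional reference animals avoid that lethality. At five weeks, marrow B cell production is vigorous, and bead counts prevent a change in one population from masquerading as a change in another.

Finally, could normal counts conceal altered repression? They could, because developing populations can compensate for modest defects, but the pro-B RNA-seq looks directly for transcriptional changes. Sorting one stage limits differences in cell composition, and four mice per genotype should reveal substantial effects. A small phenotype would be an informative answer about steady-state marrow development.

I would run the job as written. I am fairly confident that the remaining risks are small and would be visible in the planned data, and that the comparison will measure how much the octapeptide contributes, whether that proves to be a lot or very little.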